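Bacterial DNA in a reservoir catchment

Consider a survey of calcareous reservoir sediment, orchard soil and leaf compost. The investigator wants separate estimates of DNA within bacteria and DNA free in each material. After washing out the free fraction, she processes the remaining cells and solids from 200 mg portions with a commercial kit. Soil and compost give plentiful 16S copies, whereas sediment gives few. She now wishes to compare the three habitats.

A low count may reflect poor recovery. Particles bring attached cells into the bead tube, but can lose more DNA than they contribute, even at recommended loads. Adsorption and shielding are plausible, unproven causes. Retaining solids tends to help with soil and compost, yet in sediment it can cost nearly all the DNA.

For sediment, begin by separating the cells. Mix 200 mg with 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone, gently, twice for 5 minutes, chilling between. Spin at 500×g for 10 minutes at 4 °C. Repeat twice with 400 µL of buffer. Centrifuge the pooled supernatants cold at 10,000×g for 30 minutes. Bead-beat only this pellet, and purify extracellular DNA from the liquid without lysis.

Sediment evidence is thin and laboratories disagree, so verify the choice for every material. Add known numbers of gram-positive and gram-negative cells to replicates, then extract pellet, solids and their combination with buffers held constant. Wherever combining lowers recovery, leave the solids out or process them separately. Also compare native 16S yields and profiles, since resident cells probably detach less readily.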